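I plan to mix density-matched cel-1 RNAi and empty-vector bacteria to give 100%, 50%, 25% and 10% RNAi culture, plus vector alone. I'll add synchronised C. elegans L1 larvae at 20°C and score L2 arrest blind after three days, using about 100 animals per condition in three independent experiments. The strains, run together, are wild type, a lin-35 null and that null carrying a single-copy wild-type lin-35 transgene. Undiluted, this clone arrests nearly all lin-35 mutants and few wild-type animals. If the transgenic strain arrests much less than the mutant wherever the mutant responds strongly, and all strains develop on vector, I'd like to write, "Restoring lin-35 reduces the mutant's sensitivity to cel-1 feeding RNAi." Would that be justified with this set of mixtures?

The main question about these mixtures is whether they include a dose at which rescue could be seen. A series can fail by arresting every strain or by arresting none, and the response to diluted feeding RNAi need not be proportional to the fraction of RNAi bacteria. Here, however, the undiluted clone is already known to arrest nearly all mutants and few wild-type animals. The series therefore contains a condition with a wide window for rescue. Even if the mutant's response vanished at 50%, that comparison would stand. Finer spacing would matter for estimating a fold change in sensitivity, but the sentence claims only a direction.

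A second concern is that slow growth or poor health in the null could be mistaken for arrest. After three days at 20°C, unaffected larvae should be around adulthood, so a modest delay would not leave them looking like L2s. The vector condition checks this in each strain, and blind scoring protects the borderline calls. Density matching keeps the starting food supply comparable. With about 100 animals, the sampling standard error is at most about five percentage points, small beside the proposed effect, and three independent experiments address variation between cultures.

The transgene might not restore full function, but partial rescue would still satisfy the word "reduces", and the wild type run alongside will show its extent. Repetitive arrays can themselves interfere with small-RNA pathways, which would complicate the attribution, but a single-copy insertion in the same null avoids that problem.

Finally, loss of lin-35 could either strengthen RNAi or make animals less tolerant of reduced capping enzyme, and arrest alone cannot separate these. That would undermine a claim about silencing efficiency. Your wording concerns sensitivity to cel-1 feeding RNAi, which holds under either explanation.

If the results fall as you describe, the sentence would be justified. I recommend proceeding with this set of mixtures unchanged.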